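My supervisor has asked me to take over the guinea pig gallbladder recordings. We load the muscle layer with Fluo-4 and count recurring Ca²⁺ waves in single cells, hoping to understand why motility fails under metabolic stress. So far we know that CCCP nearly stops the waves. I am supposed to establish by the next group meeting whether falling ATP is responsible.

The obvious move is to add oligomycin and call it ATP loss if the waves stop again. But blocking the synthase can also generate reactive oxygen species (ROS), which can suppress waves themselves. I could get matching traces from two different causes.

I therefore need six conditions: vehicle, 1 µM CCCP and 1 µM oligomycin (20 minutes), each alone and with 10 µM MitoTEMPO to scavenge mitochondrial oxidants. For every animal, I'll express the loss of wave frequency and amplitude as 1 − after/before, then test whether the scavenger reduces it. Parallel strips will get total ROS and superoxide probes, because the latter alone may overlook a rise.

If waves withstand oligomycin with MitoTEMPO present but still succumb to CCCP, I'll infer an oxidative component for oligomycin and suspect depolarization for CCCP. If both effects ease, ROS may underlie both. Stubborn inhibition calls for checking the scavenging and assaying ATP.

This idea comes from limited arterial work, and others have had mixed results, so I'll have to see whether gallbladder behaves that way.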